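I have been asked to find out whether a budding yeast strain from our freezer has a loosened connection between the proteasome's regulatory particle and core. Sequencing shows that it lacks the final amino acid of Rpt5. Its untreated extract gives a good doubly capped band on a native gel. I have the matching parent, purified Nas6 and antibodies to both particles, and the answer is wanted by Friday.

Do I need a different allele first? A one-residue truncation can hide a tail's contribution when the subunit is Rpt2, where it takes removal of the whole three-residue docking motif to reveal Nas6 sensitivity. My strain is altered in Rpt5, and there the loss of one residue is enough. I will use it as it is.

The healthy starting band settles little, since weakened proteasomes can remain assembled until challenged. I will make extracts of both strains with 1 mM ATP and 5 mM magnesium chloride, and give portions 0, 0.1 or 1 µM Nas6. Then I will run native gels and blot with both antibodies, judging each strain against its own zero-dose lane. One extra portion will get ATPγS beforehand, which should block any dissociation.

If the mutant loses doubly capped particles and gains free regulatory particle while the parent holds steady, I will report a weakened interface. I will leave open whether Nas6 pulls the particles apart or captures those already released. No cloning is needed before Friday.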